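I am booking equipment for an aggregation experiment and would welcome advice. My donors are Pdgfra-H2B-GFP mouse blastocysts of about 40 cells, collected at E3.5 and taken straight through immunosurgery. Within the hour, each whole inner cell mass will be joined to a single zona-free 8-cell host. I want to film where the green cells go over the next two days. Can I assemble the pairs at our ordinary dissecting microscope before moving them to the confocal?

Yes, the ordinary microscope will do. Fluorescence is needed during pairing once the primitive endoderm has sorted into a layer, at around E4.5. That layer must then be turned towards the host, or it persists on the outside where trophectoderm should form. At about 40 cells, your donors have not yet built such a layer, so there is nothing to orient. Bring each pair together on any side in M2 with phytohaemagglutinin, rinse once they adhere, and move them into KSOM under oil for filming.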